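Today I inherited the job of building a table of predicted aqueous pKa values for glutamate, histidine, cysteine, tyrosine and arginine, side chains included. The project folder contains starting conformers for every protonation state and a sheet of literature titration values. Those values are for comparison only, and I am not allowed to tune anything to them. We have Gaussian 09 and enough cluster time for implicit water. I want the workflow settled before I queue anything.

My most consequential choice is how the continuum deals with electron density outside the cavity, since this set is full of anions and zwitterions. IEF-PCM with UAKS radii can run about two units high, and I cannot subtract that away. D-PCM with explicit compensation apparently removes upward bias and should lower overall error by half a unit or somewhat more.

First, I will optimize the conformers at IEF-PCM/6-31+G*, keep the lowest for each state and obtain its thermal corrections at that level.

Second, I will run single points using `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`, followed by `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4` in the PCM section. Losing that last entry would forfeit the whole advantage. I will read one log for compensation, cavitation, dispersion and repulsion before launching the rest. The cavity and basis stay fixed, because a tighter van der Waals cavity can shift results by many units and a larger basis generally drives them upward.

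Third, water and hydronium go through both stages. The model's effective proton solvation energy is less negative than the experimental one, so importing measured solvation energies could wreck the cancellation I rely on.

Fourth, I will add the thermal corrections, put all species at 1 M and 298 K, and evaluate HA + H2O → A⁻ + H3O⁺ in kcal/mol. Then pKa = ΔG/1.364 − 1.74.

Fifth, I will calculate hydroxide and test water autoionization with pKw = ΔG/1.364 − 3.48. About 15–16 is normal for this setup, although experiment gives 14.

Finally, I will sort signed errors by group to distinguish offset from scatter. I anticipate roughly one unit for backbone carboxyls, under two for amino groups and around three for side chains, with tyrosine and arginine likely too high. The settings were selected on the same compounds used to judge them, so those expectations may be optimistic.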